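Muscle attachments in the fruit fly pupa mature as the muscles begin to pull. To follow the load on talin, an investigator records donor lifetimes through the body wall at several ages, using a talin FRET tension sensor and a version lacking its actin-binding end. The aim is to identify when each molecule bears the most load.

Each decay mixes donor emission, which tension prolongs, with fast tissue autofluorescence. Estimate the fast lifetime across the field, hold it constant for each attachment, and report only the slower lifetime.

Truncated controls generally read shorter than sensors, but sparse evidence from mouse nuclear envelopes shows exceptions, making automatic subtraction unsafe. Compare construct means, and verify the control's localisation and stability across sites and ages. Confirm that donor-only talin reads longest and that relaxing the muscle shortens the sensor's lifetime. Then compare that sensor across ages, treating pupae as replicates.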